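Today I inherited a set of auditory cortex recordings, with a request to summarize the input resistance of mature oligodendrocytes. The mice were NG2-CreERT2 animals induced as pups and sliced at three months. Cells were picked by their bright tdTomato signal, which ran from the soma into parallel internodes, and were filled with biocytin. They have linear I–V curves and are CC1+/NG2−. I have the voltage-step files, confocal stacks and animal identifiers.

Before averaging, I should ask whether the way these cells were found could mislead me about their stage. That happens when people patch by native GCaMP3 fluorescence, which fades as oligodendrocytes mature. The visible cells are then mostly differentiating ones, which already have linear curves and CC1+/NG2− staining. Here, though, the label was tdTomato, and it was bright in cells bearing internodes. Myelinating cells were plainly visible and were the ones chosen. I can accept them as mature and do the ordinary analysis.

First, I will match each recording to its fill and animal, so that every trace belongs to an identified cell. I will apply the lab's usual criteria for seal quality and stable series resistance, fixing those criteria before I look at the group result.

Next, I will measure the steady current change during small voltage steps near rest. Dividing the voltage change by the current change gives the total resistance, with millivolts divided by nanoamperes yielding megohms. I will subtract any uncompensated series resistance to obtain input resistance. This deserves the most care, because mature oligodendrocytes can have low enough resistance that the electrode contributes a substantial part of the total.

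Then I will average cells within each mouse and summarize across mice, since cells from one animal are not independent. The plot will show individual cells alongside the animal means, and the legend will give both counts and any exclusions.

Finally, I will choose a representative confocal image of a filled cell and its internodes. The methods will name the reporter, the induction and recording ages, and the selection criterion. The figure can say "mature, myelinating oligodendrocytes," and I see no need for further staining or another cohort.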